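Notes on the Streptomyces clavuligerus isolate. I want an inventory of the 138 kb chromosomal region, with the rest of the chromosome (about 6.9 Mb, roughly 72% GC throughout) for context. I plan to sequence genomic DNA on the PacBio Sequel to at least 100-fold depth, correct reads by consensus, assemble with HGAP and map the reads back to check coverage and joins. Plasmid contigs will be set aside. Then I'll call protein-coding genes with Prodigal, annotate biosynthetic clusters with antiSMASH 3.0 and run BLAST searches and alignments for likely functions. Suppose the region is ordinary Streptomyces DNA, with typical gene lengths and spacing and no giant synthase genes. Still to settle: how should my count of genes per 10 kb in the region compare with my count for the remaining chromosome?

Let's put the expected numbers up first. A typical Streptomyces gene takes roughly 1.1 to 1.2 kb including its spacer, giving about 8 to 9 genes per 10 kb. That means roughly 120 genes in our region and 6,000 in the remainder.

Could the gene caller distort this? At 72% GC, stop codons are scarce and spurious open reading frames are long. Prodigal handles this well by using coding statistics and GC frame bias, although it will miss some short genes and misplace some starts. A misplaced start leaves the count unchanged. To shift our comparison by 20%, we would need about 24 extra or missing calls concentrated in the region. With the same composition and one model trained on the whole chromosome, errors of a few percent should affect both sides alike.

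We might also worry that residual PacBio indels will split genes. At a rough polished error rate of one per 10,000 to 100,000 bases, we would have about 1 to 14 errors in the region, only some adding a gene call. The rest of the chromosome would suffer at a similar rate, so this largely cancels too. For comparison, ordinary variation in gene length across 120 genes moves the density by roughly 6 to 8%.

We should therefore expect essentially the same density in both, about 8 to 9 genes per 10 kb, with a ratio near one. A difference of around one gene per 10 kb would be unremarkable.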